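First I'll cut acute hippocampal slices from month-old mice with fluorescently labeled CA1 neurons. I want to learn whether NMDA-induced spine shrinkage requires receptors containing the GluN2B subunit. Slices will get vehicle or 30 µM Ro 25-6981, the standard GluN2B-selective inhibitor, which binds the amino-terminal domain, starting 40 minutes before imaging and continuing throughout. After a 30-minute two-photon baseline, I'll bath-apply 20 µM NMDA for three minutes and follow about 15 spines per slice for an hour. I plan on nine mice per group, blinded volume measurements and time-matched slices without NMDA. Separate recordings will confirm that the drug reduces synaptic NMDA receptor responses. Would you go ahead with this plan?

Nine mice per group should be enough. If mean volume change varies by about ten percentage points between animals, the standard error of the group difference is near five, so losing a 25% shrinkage would stand out. Blinding and time-matched slices cover measurement bias and drift.

Drug exposure also looks ample. Ro 25-6981 acts at tens of nanomolar, so 30 µM is around a thousandfold excess, with 70 minutes to equilibrate before NMDA arrives. That dose erodes selectivity and would make a positive result somewhat less clean, but too little binding is unlikely to be our problem.

What matters more is what binding accomplishes. The drug reduces channel opening through the amino-terminal domain while leaving the agonist site available. At this age, many CA1 receptors contain both GluN2A and GluN2B, and this drug class removes only about a third of their current. If they carry two thirds of the GluN2B-containing current and the remainder is inhibited by 90%, nearly half survives. Three minutes of bath NMDA could still drive a sizable signal.

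Even eliminating that current might leave shrinkage intact. NMDA receptors can trigger spine shrinkage through agonist-driven conformational signaling without ion flow, and we cannot assume that an amino-terminal inhibitor stops this. Our recordings could therefore show clear inhibition while GluN2B receptors continue to bind NMDA and signal through their tails. Unchanged shrinkage would fit both a dispensable subunit and an essential one.

I would not go ahead with Ro 25-6981 as the deciding test, because the risk of wrongly dismissing GluN2B is substantial, and I am quite sure a negative would be ambiguous. We should instead delete GluN2B postnatally in sparse, labeled CA1 neurons and compare them with control neurons using the same imaging plan. An arm with D-AP5, which competes at the glutamate site, would confirm that the shrinkage needs agonist binding to NMDA receptors, leaving the deletion to tell us whether it needs this subunit.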